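To count the transmitter packets that a nerve releases, physiologists divide its response by the size of one spontaneous event. At overexcitable fly synapses, those events probably contain several packets, so the count comes out low. Whatever supplies the size of "one" must really be single.

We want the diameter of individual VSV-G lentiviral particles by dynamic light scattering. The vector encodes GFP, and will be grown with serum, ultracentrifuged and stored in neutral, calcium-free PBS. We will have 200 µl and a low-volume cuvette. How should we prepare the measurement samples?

Here too, an observed object stands in for one unit, and any companions will be added to its size. The diffusing particle matches the spontaneous event, and the virion matches the packet, so the diameter risks being overstated.

Indeed, with little serum per virion, this vector self-aggregates, and can peak near 400-500 nm instead of 100-150 nm. More PBS will not separate it. Prepare several vector dilutions with serum rising to 10%, below pH 7.4, alongside identically treated mock harvests. Look for the large peak to fade, then check that the signal survives a 0.2 µm filter. Dispersed vector appears near 60-100 nm, overlapping serum's own aggregates, so report that size as approximate.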